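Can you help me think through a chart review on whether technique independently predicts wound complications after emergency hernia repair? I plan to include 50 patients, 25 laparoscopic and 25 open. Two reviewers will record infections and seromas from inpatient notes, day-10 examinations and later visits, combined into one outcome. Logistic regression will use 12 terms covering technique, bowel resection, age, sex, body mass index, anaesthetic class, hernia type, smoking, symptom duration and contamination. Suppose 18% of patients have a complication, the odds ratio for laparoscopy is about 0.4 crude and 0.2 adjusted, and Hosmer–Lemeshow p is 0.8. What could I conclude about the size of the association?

It helps to turn the percentages into wounds. Eighteen percent of 50 is nine complications, and a crude odds ratio near 0.4 implies three after laparoscopy and six after open repair. That gives a rough 95% interval of 0.1 to 2, and moving one event between groups would shift the estimate to about 0.76.

Twelve terms leave you with fewer than one event per term. The model can nearly pick out the affected individuals, which tends to push coefficients away from zero and may prevent finite estimates altogether. That is easily enough to turn 0.4 into 0.2 without uncovering any real confounding. Hosmer–Lemeshow has almost no power with nine events, so 0.8 offers no reassurance.

Then consider what happens in the wound. Bacteria seeded from compromised bowel begin multiplying within hours and usually produce visible infection over the following week or so. Your day-10 and later examinations should catch most of these, even after early discharge. Fluid collecting in a retained hernia sac follows a different course, often remaining sterile and resorbing over weeks. Laparoscopy could reduce infections while leaving seromas unchanged or more frequent, so the combined outcome may describe neither well. The most heavily contaminated cases are also likely to be selected for open repair, and nine events cannot separate that starting condition from the technique.

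You could conclude only that complications were observed less often after laparoscopy, 12% versus 24%, with data compatible with a large reduction, no difference or some increase. The adjusted 0.2 is probably exaggerated and does not establish an independent 80% reduction in odds. Report the counts, infections and seromas separately, and the crude estimate with an exact interval. A Firth model with technique and one prespecified confounder would be exploratory at best. Supporting all 12 terms would take roughly 600 to 700 patients at this event rate.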